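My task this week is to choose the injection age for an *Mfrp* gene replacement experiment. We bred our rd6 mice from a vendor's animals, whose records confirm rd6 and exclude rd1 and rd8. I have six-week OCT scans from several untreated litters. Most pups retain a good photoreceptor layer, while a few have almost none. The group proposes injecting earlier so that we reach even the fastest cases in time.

The treatment window has to describe the disease our vector treats. Near-total loss at six weeks is too fast for rd6 alone, so I cannot schedule around those pups yet.

Vendor-derived rd6 mice can harbor *Pde6b* rd10, and our exon 7 test for rd1 would never detect it in exon 13. Homozygotes lose the outer nuclear layer by about this age. Supplying MFRP would leave their *Pde6b* defect uncorrected, making a useful vector look weak.

First I will have exon 13 amplified and Sanger sequenced from the founders, current breeders and scanned pups. At c.1678 on the coding strand, I want only C. A mixed C/T peak means a carrier, and only T means a homozygote. Dropping the worst pups would leave carriers behind, so I will rebuild from rd6 homozygotes free of rd1, rd8 and rd10.

Then I will scan their litters at four and six weeks to catch anything untested, and choose the age from that cohort's decline. This contamination is documented in just one colony, so our genotypes must decide whether it explains our pups.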